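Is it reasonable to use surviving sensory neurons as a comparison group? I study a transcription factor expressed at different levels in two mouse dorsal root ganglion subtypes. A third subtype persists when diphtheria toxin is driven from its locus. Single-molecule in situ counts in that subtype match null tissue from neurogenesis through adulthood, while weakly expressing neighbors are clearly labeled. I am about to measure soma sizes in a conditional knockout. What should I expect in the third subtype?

Use the third subtype as your comparison group, and expect no direct effect on its soma size. Toxin survivors can mislead when they express a little of the gene, enough to need it without being killed. Deletion can then shift them in the same direction as their relatives. Your single-molecule counts address that possibility, because the assay detects weak expression next door yet finds nothing above null tissue in these cells at any age. Go ahead and compare each subtype between knockouts and littermates at matched spinal levels.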